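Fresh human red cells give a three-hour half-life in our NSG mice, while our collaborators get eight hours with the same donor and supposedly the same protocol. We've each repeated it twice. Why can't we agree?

My best bet is that you set the baseline or fit the curve differently, with cell dose and preparation close behind. Reproducible results at each site point to a systematic difference.

1. You may be calculating different things. Human red cells start leaving the blood within minutes, so a later baseline hides that loss and overstates survival. A linear fit can also give twice the half-life of a logarithmic one, so check against the observed 50% crossing. Use a baseline at 2 to 3 minutes and identical time points, gates and fitting, and check for a fading label with anti-human CD235a.
2. The actual doses may differ. Large doses appear to saturate clearance, and 200 µl of packed cells contains over twice as much as 200 µl at 40% hematocrit. Agree on a counted number of cells per gram.
3. The preparations may differ. With unwashed, leukocyte-rich blood, counts can climb for 2 to 4 hours, probably as sequestered cells return. Look for values above 100%, and use leukoreduced cells at both sites. Shipping, waiting in plain PBS and heavy labeling can all shorten survival. Match anticoagulant, washes, label and time from draw, and check hemolysis and annexin V binding just before injection.
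4. The recipients may differ. NSG mice still clear human red cells through phagocytes. Age, weight, microbiota and colony source can all affect results, so match these where possible. Ask specifically about clodronate, irradiation or previous transfusions, which are easily left out of a shared protocol.

Start by swapping raw flow files and actual bench records, then analyze each other's data. That takes an afternoon and should settle the dose and calculation questions.

If the gap survives, split one blood draw, prepare half in each lab, and inject both preparations at both sites, with four mice per group and matched time since collection. If the short half-life follows your preparation, it's handling. If it stays at your site, it's the mice or technique, so have one person inject and bleed at both sites, then try mice from a single vendor batch. Mixing in labeled NSG red cells gives you an internal reference for injection and sampling. Divide the human-to-tracer ratio in blood by the injected ratio to get a recovery that captures the early loss.

If you mainly need a longer window, 100 to 200 µl of clodronate liposomes a day or two beforehand helps, provided macrophage clearance isn't what you're studying. Pilot the low dose, as NSG mice can tolerate it poorly.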